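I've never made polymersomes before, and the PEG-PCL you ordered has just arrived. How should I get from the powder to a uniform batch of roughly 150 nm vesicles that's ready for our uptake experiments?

I'd use a solvent switch followed by extrusion. First check the block lengths on the label, because PEG-PCL readily forms micelles or solid particles instead. Something near PEG 2k with PCL 10k to 13k is a good vesicle candidate.

Let the bottle warm before opening, then dissolve 20 mg in 2 mL of THF, warming gently if needed. Add 4 mL of water at about 2 mL per hour with brisk stirring. Dialyse in 12-14 kDa regenerated cellulose for two days with at least four changes, finishing in PBS.

Extrude 11 times through a 400 nm polycarbonate membrane, then 21 times through 200 nm. Keep both sample and extruder at 60 to 65 °C, since crystalline PCL clogs the pores. Aim for a DLS PDI below 0.2 as a first screen, and move to a 100 nm membrane if they're still too large.

Confirm they're hollow, ideally by cryo-TEM, and measure a few hundred before calling the batch uniform, since even a PDI below 0.1 can hide a broad size range or small micelles. If they're solid, try hydrating a thin polymer film overnight at 65 °C, then give it five freeze-thaw cycles and extrude. That route also suits water-soluble cargo.

Once a blank batch works, repeat with about 0.1 wt% DiD in the THF for tracking, and remove free dye on a size exclusion column. Sterile filter at 0.22 µm, recheck size and fluorescence for losses, and use within a week, storing at 4 °C.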